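Three DNA variants are used to sort Staphylococcus aureus CC398 into human and livestock types. They recognize only the livestock lineage common in Europe and North America, so a separate animal lineage in China is filed as human.

The diatom symbiont Richelia is counted by its orange fluorescence, but in some blooms it is inexplicably red and goes unnoticed on filters. In both cases, the test keeps working on the familiar form while another slips past.

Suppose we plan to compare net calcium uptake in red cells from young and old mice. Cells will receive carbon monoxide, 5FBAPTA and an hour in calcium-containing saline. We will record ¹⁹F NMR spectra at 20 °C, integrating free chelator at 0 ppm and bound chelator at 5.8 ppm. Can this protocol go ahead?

It too equates a whole population with its best-known signal, which invites an undercount.

| Wanted | Recognized | Overlooked |
|---|---|---|
| Livestock isolates | Western lineage | Chinese lineage |
| Symbionts | Orange cells | Red cells |
| Chelated calcium | 5.8 ppm complex | Possibly a protein-bound complex |

Uptake could thus read low at both ages, despite tidy spectra.

**What to know.** In human red cells, about a third of chelated calcium escapes detection at 20 °C, probably because the complex binds hemoglobin. That share is rough and cannot be assumed for mice.

**What to do.** Wash without calcium, lyse by freezing and thawing, and compare spectra at 20 and 37 °C. If a broad peak emerges near 7.3 ppm, confirm that ionophore-driven calcium entry increases it. Then measure every lysate at 37 °C, including that area in the bound pool.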